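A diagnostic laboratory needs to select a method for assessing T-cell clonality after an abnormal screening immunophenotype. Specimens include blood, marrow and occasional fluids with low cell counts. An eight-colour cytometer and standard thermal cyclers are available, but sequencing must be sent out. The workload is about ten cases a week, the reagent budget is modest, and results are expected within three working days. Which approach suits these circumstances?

Flow cytometry for TRBC1 and TRBC2 is the best fit. It adds two antibodies, gives same-day results and shows the size and phenotype of the clone.

1. Use CD45, CD3, CD4, CD8, CD7, TRBC1, TRBC2 and TCR gamma delta, swapping CD7 when the screen points to CD5 or another marker. Titrate CD3 and the TRBC antibodies together.
2. Stain about a million cells from blood or marrow. Process fluids promptly in one tube with minimal washing, substituting a viability dye if they are degenerate.
3. Gate the abnormal population on markers other than TRBC, excluding gamma delta cells. Above 85% of either isoform supports clonality. Be cautious below about 200 events, and report inadequate samples as insufficient.
4. Validate against roughly 20 clonal and 20 reactive or normal specimens, and save material from each case for molecular referral.

TRBC1 alone is cheaper, using limits of above 85% or below 15% positive. However, it commonly produces spurious dim subsets, which should be reported as indeterminate pending dual staining or PCR.

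TRG and TRB PCR is better for gamma delta or equivocal populations, and for surface CD3-negative ones unresolved by cytoplasmic TRBC staining. I would send these out after a provisional flow report, since in-house PCR also needs capillary or heteroduplex gel analysis and experienced interpretation, which is hard to justify for so few cases. Reserve sequencing for tracking clones or comparing sites.

Whichever method is used, small clones occur in healthy people, so interpret them alongside morphology and clinical findings.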